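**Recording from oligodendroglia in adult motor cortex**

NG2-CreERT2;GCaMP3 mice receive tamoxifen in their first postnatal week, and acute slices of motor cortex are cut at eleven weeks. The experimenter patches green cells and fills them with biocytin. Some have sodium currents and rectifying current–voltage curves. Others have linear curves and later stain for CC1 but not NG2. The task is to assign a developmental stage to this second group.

Call these cells "differentiating (putatively premyelinating) oligodendrocytes," and state that they were selected by live fluorescence. Linear curves and CC1 both appear before myelination, so neither proves maturity. Because GCaMP3 fades as oligodendrocytes mature, choosing green cells tends to exclude myelinating ones, even three months after induction. Expect most, possibly all, to lack myelin basic protein (MBP). Reserve "myelinating" for cells whose filled processes join MBP+ sheaths in thin confocal sections. Evidence for the fading is only qualitative, so check whether anti-GFP staining of fixed tissue reveals myelinating cells that native fluorescence misses.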